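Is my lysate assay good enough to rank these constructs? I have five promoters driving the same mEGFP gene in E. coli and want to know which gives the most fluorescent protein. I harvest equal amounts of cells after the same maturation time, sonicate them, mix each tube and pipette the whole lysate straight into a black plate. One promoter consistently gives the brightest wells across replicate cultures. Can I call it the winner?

A whole-lysate reading adds up the light from all the mature fluorescent protein in the well, whether dissolved or clumped. Sonication becomes a concern when you spin afterwards and call the supernatant soluble, since it can disperse glowing aggregates into that fraction. Such comparisons are better made with a mild detergent such as B-PER and no sonication. Reports of that bias are informal and mixed, so anyone ranking solubility should check by lysing split cultures both ways.

You read everything without separating fractions, and you are asking about total output. Your assay is appropriate, so carry on:

1. Keep the sonication settings identical and the tubes on ice.
2. Mix each lysate just before pipetting.
3. Subtract the reading from an empty-vector lysate.
4. Confirm with a dilution series that the brightest samples are in the linear range.
5. Divide by the amount of cells harvested and average the replicate cultures.

If the lead exceeds the variation between cultures, that promoter gives the most fluorescent protein under your conditions.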